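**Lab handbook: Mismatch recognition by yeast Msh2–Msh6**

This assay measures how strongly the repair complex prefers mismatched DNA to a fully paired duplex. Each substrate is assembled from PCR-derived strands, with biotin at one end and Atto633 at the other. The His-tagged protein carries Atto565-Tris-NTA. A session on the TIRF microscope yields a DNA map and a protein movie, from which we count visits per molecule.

1. **Cut off the dye between mapping and adding protein.** Atto633 reportedly attracts Atto565-Tris-NTA, mimicking visits to DNA. Prepare by placing a unique restriction site about six bases into the labeled primer.
2. Map under gentle illumination. Bleached dye stays attached, may remain sticky, and hides failed cleavage.
3. Digest, rinse, and reject surviving spots, because they retain dye.
4. Introduce protein and count at the stored coordinates, correcting drift, since the DNA is now invisible.
5. Test protein and free label on cut and uncut paired duplexes, because the effect's size is unknown. If they match, digestion is optional.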